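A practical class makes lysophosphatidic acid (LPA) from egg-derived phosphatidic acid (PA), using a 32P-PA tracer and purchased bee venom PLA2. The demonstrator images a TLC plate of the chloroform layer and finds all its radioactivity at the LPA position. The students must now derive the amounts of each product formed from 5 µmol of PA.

Answering 5 µmol each of LPA and fatty acid could overstate the LPA and omit a product. Apparent phosphatase contamination in this enzyme can split LPA into nonradioactive monoglyceride and water-soluble phosphate, neither visible on that image.

Each split releases one phosphate, so the fraction affected is f = (digest phosphate counts − no-enzyme phosphate counts) / input counts. Measure aqueous phosphate after removing residual LPA with butanol. If all PA passed through LPA, the products before extraction losses are 5(1 − f) µmol LPA, 5f µmol monoglyceride and 5 µmol fatty acid.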